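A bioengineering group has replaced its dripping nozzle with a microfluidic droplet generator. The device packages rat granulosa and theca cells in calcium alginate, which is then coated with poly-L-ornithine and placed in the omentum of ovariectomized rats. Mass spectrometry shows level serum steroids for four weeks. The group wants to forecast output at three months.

Secretion depends on both cells and gel, so extrapolation assumes that neither changes. Calcium alginate, however, may mineralize. Estradiol can drop from around day 40-60 despite steady progesterone, suppressed gonadotropins, living cells and intact, barely fibrotic capsules. It follows that you must assay estradiol itself, weekly through day 90, especially since laboratories disagree, for unknown reasons, on whether it drops.

Luteinization should raise progesterone, so an isolated estradiol loss points first to the gel. Test this with otherwise identical strontium-gelled capsules and mineral staining. Strontium may prevent both deposits and decline, although evidence is thin.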